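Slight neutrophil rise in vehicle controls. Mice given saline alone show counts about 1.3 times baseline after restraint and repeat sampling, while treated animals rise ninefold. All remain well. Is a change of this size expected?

Yes, a 1.3-fold rise is expected after restraint, injection and repeat bleeding. Adrenaline and corticosterone shift neutrophils into the circulation, and small sampling wounds add a little inflammation. With healthy animals and a ninefold treatment response, there is nothing to troubleshoot.

For the analysis, compare treated mice with vehicle controls at the same time point, since both had the same handling. That puts your effect at about sevenfold over vehicle. Show absolute counts alongside fold changes, and analyze log-transformed counts with a model that accounts for repeated measurements.

If you later need to detect much smaller effects, a few habits will tighten the controls:

- Accustom the mice to handling for several days, and keep restraint brief and consistent.
- Use the same bleed site and small samples, around 20 µl if your counter allows, without milking the tail.
- Start at the same time of day and alternate between groups, because resting counts follow a daily rhythm.

I'd only look further if the controls rose severalfold or stayed high for days, in which case check for inflamed sampling sites or fight wounds and open fresh endotoxin-free saline.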